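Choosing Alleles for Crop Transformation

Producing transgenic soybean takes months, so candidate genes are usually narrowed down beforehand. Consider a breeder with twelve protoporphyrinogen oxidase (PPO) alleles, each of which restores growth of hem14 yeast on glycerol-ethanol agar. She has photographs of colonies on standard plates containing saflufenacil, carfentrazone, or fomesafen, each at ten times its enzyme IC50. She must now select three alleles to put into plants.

Colonies justify a shortlist only where wild type fails, and suppressing it can take hundreds of times the enzyme IC50. Each herbicide also needs its own pH. Begin with 500 µM saflufenacil at pH 3, but 100 µM carfentrazone at pH 6, since acidity weakens it. These settings are provisional, so titrate wild type in twofold steps at both pH values until growth nearly disappears. Then rescore the alleles against matched herbicide-free plates. Fomesafen, though potent, may spare yeast at either pH. If so, select for that compound using enzyme or plant assays.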